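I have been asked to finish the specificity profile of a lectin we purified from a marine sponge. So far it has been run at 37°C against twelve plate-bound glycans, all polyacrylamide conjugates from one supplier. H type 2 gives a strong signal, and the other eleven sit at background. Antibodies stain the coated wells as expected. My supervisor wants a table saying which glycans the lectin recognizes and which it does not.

First I need to order all twelve glycans as human serum albumin conjugates and run them beside the polyacrylamide set. A real ligand can look negative on one carrier, since products differ in spacer, core sugars, density and adsorption. The staining shows that the sugars are present, but our lectin may need them displayed differently.

I will record each product's structure, spacer and loading, coat at about 10 µg/ml, verify coating and titrate the lectin at both 37°C and 4°C. I will subtract the matching glycan-free carrier and compare glycans only within a carrier. Phenotyped secretor and nonsecretor saliva will provide a check on naturally presented sugars. Positives get confirmed by preincubation with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

In the table, reproducible, specific signal on either carrier counts as binding, with carrier and temperature named. Disagreements appear unaveraged as presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures with working controls, and no contradiction from saliva. Evidence for carrier effects is thin, so only the paired plates will tell me whether any of our eleven change.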